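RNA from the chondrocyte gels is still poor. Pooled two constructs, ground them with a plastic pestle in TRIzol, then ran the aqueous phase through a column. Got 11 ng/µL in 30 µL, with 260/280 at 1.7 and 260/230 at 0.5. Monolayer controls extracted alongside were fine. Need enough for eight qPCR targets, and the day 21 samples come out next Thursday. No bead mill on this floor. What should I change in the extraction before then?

My best bet is incomplete disruption, since a plastic pestle tends to leave gel fragments with the cells still inside. Gel and proteoglycan carryover probably add to the loss by interfering with the column. I'd change the following.

1. Blot, snap freeze and powder the constructs in a mortar cooled with liquid nitrogen. Add TRIzol before they thaw, at least 1 mL per 50 mg, so that the gel's water doesn't dilute it.
2. Leave for 10 minutes with vortexing, then spin at 12,000 g for 10 minutes at 4 °C. Transfer the supernatant before adding chloroform.
3. Repeat the chloroform extraction on the aqueous phase, staying well clear of the interface.
4. Add an extra ethanol-based column wash and a dry spin, since the low 260/230 could be guanidine. Elute in 20 µL, or less if the column allows, and pass the eluate through twice.

Try this on spare constructs before Thursday. Alongside, split a monolayer lysate and add a ground cell-free gel to one half. If that half yields less, the gel is interfering. If both are fine, suspect disruption or low cell numbers.

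For interference, replace the column with precipitation, using 0.25 mL isopropanol and 0.25 mL high-salt solution (0.8 M sodium citrate, 1.2 M NaCl) per mL of TRIzol, plus glycogen. Wash twice in 75% ethanol. For agarose, a CTAB or plant RNA kit is a good fallback. Alginate can be dissolved first in 55 mM citrate, and GelMA with a brief collagenase digest, though digestion can shift expression, so treat every time point alike.

You may already have enough. The ratios are unreliable at 11 ng/µL, but if a fluorometric reading confirms roughly 330 ng, reverse transcribing 150 to 200 ng should cover eight targets and two references in triplicate. Check for inhibition with a cDNA dilution series. If the method isn't settled by Thursday, snap freeze the samples on schedule and hold them at -80 °C.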